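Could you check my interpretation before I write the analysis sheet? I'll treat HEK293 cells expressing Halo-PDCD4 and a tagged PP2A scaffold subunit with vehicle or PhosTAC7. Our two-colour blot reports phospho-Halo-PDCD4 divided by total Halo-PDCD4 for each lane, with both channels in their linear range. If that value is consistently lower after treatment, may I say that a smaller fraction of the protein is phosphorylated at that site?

Yes, that reading is correct. Trouble arises when a phospho-band is judged alone or against a housekeeping protein, because a compound that reduces the target's abundance then looks as though it removes phosphate. PhosTAC7 and HDPIC do reduce TFEB-Halo with increasing dose in U2OS cells expressing dTAG-PPP2CA, without a dephosphorylation shift, and TFEB should be studied with bromoTAG, dTAG and BDPIC instead.

Your denominator, though, is the tagged target itself, measured in the same lane and within the linear range. If treatment merely halved the amount of Halo-PDCD4, both signals would halve and your value would stay where it was. A lower value therefore means that less of the protein present carries that phosphate. Assigning the change to the recruited enzyme would be a separate claim requiring an inactive phosphatase control, but your sentence concerns only the fraction.

Run vehicle and treated samples on the same membrane, calculate each lane's ratio as designed, and express it relative to vehicle. Report a reproducible decrease as a smaller phosphorylated fraction.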